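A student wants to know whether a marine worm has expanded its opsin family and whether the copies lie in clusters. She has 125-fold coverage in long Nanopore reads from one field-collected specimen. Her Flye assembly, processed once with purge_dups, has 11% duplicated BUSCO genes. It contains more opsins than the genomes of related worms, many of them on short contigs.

**1. Most people would first purge harder, join the contigs and count genes. Why might that mislead her?**

Duplication among normally single-copy genes suggests that some extra opsins are alleles. Harsher purging risks deleting true paralogs, and it cannot restore clusters broken where the haplotypes diverged.

**2. What should she do before counting?**

She should rebuild the genome without the alternative haplotype's reads. Using LAST and last-split, she places reads on the assembly with its flagged haplotigs still present, removes those assigned to haplotigs, and gives everything else to a new Flye run. She cycles until purge_dups finds no haplotigs, revising its thresholds each time because filtering roughly halves local coverage.

**3. Which assembly should she annotate?**

She should polish and annotate the round with the best compromise between contig N50 and BUSCO duplication, provided completeness holds. The final round need not win. The procedure has had little testing, so she should compare against her once-purged draft and map all the original reads back. Real autosomal opsin copies should each show roughly full depth.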